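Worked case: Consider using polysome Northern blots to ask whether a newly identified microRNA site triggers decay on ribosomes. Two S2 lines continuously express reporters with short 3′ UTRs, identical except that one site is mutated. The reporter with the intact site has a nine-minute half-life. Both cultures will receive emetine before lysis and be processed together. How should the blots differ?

Fragments produced by handling are an obvious concern, but the matched mutant, processed alongside, controls for those.

The weakness lies in comparing transient species against a background that is constantly renewed. When incoming material dominates two samples, a real difference in their minor components can stay below notice. Ongoing transcription will make both blots chiefly full-length RNA. The targeted reporter may be weaker overall, yet show barely more fragments, suggesting falsely that the site acts only away from ribosomes.

The comparison becomes more informative if transcription is suspended for about one half-life of the target before elongation is arrested. Treat both lines with actinomycin D (5 µg/mL) for nine minutes, then include emetine (100 µg/mL) for a further ten. If the site promotes cotranslational 5′-to-3′ decay, its reporter should yield polysomal fragments recognized only by a 3′ probe, and the mutant far fewer. Read this deliberately enriched signal qualitatively, and refine the interval against a shorter one and emetine alone.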